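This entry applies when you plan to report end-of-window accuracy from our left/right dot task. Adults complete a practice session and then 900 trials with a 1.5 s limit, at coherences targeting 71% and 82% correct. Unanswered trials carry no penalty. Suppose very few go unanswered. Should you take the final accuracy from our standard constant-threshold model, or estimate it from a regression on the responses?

Use the regression, with the checks below. Estimated accuracy at both coherences can reach roughly chance at the limit despite rare misses, and the truncated standard model then reads too high.

1. Record omissions and plot accuracy over response time with confidence intervals. Other labs' results are mixed, so establish what your participants do.
2. Fit each person's trial outcomes with a piecewise logistic curve, with first slope ≥0 and breakpoints searched in 10 ms steps up to 1 s. This permits a late decline, provided it is gradual.
3. Read the 1.5 s value with the late slope and omission rate, because few responses support it directly.
4. Repeat the fit on simulated constant-threshold data, because extrapolation alone might produce a chance endpoint.
5. Compare the standard model with a rising-urgency version, allowing drift variability in both. Use omissions, late accuracy and BIC, since urgency's advantage is unproven without penalties.

Retain the standard model if it matches both measures with comparable BIC. Report the endpoint only if late trials are sufficient and the simulation shows no artefact.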